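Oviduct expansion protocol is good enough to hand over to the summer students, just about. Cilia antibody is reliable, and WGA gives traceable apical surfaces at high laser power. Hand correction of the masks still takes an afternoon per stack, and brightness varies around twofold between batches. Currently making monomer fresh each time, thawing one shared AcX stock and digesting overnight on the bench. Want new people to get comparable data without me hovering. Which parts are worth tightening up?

Tighten the WGA signal first. Needing high laser power suggests poor retention, which may explain the slow mask correction. WGA has few lysines for AcX to anchor, though the loss varies between labs. Compare your current method with restaining after digestion, and with biotinylated WGA plus acrylamide-modified streptavidin applied before AcX. The streptavidin joins the gel directly, and you label it with a biotin-coupled dye after digestion. Include a control without WGA, and keep whichever segments best.

For batch variation, I'd suspect the shared AcX, which hydrolyses as it picks up moisture. Make single-use aliquots at 10 mg/mL in anhydrous DMSO and store them desiccated at −20 °C. Digest in an incubator at 25 °C for a set time, say 16 hours, with 8 U/mL proteinase K. Freeze one batch of monomer in aliquots, adding initiators just before use.

Include reference oviduct in every run, lock the imaging settings and record each gel's expansion factor. Have one student do a trial run from the written protocol alone.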